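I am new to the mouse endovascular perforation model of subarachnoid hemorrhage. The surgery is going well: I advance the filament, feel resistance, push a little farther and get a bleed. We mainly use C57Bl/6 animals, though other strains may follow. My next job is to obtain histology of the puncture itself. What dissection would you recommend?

Start your specimen at the carotid canal, cutting flush with its inner opening while you can see it, and continue past the bifurcation into both branches. Section the proximal end first. In C57Bl/6 mice, the hole usually appears where the internal carotid curves sharply after entering the skull, so a bifurcation specimen will often miss it. Resistance does not prove you reached the fork. Position differs among mice and probably among strains or filament sizes. Since supporting data are few, trace a filament left in place in fresh cadavers for each setup.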